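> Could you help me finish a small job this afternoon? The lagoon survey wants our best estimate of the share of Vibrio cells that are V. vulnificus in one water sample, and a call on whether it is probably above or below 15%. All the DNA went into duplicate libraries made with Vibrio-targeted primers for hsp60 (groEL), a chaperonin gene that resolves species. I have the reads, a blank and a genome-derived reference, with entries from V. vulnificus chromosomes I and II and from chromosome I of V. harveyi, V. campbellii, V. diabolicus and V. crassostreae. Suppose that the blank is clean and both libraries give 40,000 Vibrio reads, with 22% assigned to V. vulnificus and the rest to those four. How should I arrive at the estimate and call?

The tempting answer is 22%, so let's see whether a read means the same thing for each species. The clean blank argues against contamination, and the matching libraries make sampling noise negligible, though they would share any bias. Primer preference is possible, but nothing here gives it a direction.

What does differ is that V. vulnificus has two reference entries and everyone else has one. If both its copies amplify equally, we'd halve its reads and get 11 out of 89, or about 12%.

But that assumes the others really have just one copy. From what I know of Vibrio, a second groEL on chromosome II occurs in several species, including members of the harveyi group. Where would those reads go? The two copies are quite diverged, so another species' second copy could match V. vulnificus chromosome II better than its own chromosome I. That entry could be collecting reads from much of the community, leaving even 12% too high. Alternatively, the primers might barely amplify the second copy, and 22% would stand. No fixed correction covers both cases, but the reads you already have can separate them.

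So let's count only the chromosome I copy, which is represented for all five species. Keep the chromosome II entry in the reference to catch second-copy reads, then drop those reads from both numerator and denominator. Your estimate is V. vulnificus chromosome I reads divided by all chromosome I reads. This also avoids comparing chromosomes whose dosage differs in growing cells.

The other four species contribute 31,200 reads per library, so reaching 15% requires about 5,500 of the 8,800 V. vulnificus reads to be from chromosome I. That's nearly two thirds, whereas equal amplification gives half, and misassigned second copies would push it lower.

My provisional call is probably below 15%, at around 12% or less, with moderate confidence until we see the split. Report the chromosome I ratio this afternoon, and change the call to above only if that count exceeds about 5,500.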